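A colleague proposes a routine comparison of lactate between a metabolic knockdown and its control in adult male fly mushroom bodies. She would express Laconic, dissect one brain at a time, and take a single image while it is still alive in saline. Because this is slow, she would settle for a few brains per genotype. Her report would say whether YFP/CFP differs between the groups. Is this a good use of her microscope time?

She takes only a single image of each brain, so she pays for live imaging without using its ability to follow change. Laconic and Pyronic still report genotype differences in these mushroom bodies after brief cold fixation, and she need not limit her sample to keep tissue alive.

She should dissect knockdowns and background-matched controls in PBS, fix for 30 to 45 minutes in ice-cold 4% paraformaldehyde, and mount. Identical handling matters most, since the whole result is a comparison between groups. With 458 nm excitation, she should record donor (480–500 nm), acceptor (525–545 nm) and autofluorescence (595–615 nm) together, unmix background and autofluorescence, and average YFP/CFP in a 1 μm slice through the widest part of each lobe. A higher value means less lactate. The Ldh-poor α lobes and parallel Pyronic brains control for a uniform optical artifact.

Live flies are needed for dynamics or claims about resting levels, and she proposes neither. I recommend that she switch to fixed brains, collect a full sample, and report a relative difference in fixed tissue.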